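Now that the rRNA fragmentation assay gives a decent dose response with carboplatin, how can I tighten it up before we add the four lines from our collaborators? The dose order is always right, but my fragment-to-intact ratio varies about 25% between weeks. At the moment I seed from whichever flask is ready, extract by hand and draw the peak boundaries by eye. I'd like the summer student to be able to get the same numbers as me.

I'd fix the peak boundaries first, then the seeding. Have the student reanalyse your old traces blind, using fixed windows aligned to 18S and 28S and one baseline rule that keeps diffuse signal. Whatever variation remains is mostly from the bench.

- Seed a counted number from flasks at 70 to 80% confluence, within ten passages of thawing, and treat 24 hours later.
- Standardise carboplatin stock age and exposure time.
- Always collect floating cells, which can hold much of the fragmented RNA.
- Use one column kit and load equal RNA concentrations.
- Run a frozen aliquot of pooled treated RNA on every chip to reveal measurement drift.

Then each process halves of the same lysates, aiming for agreement within about 10%. Keep your current line in every run as a reference for the new ones. Test all five for mycoplasma by PCR before comparing them, since infection can turn the usual smear into sharp bands and may shift the ratio.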